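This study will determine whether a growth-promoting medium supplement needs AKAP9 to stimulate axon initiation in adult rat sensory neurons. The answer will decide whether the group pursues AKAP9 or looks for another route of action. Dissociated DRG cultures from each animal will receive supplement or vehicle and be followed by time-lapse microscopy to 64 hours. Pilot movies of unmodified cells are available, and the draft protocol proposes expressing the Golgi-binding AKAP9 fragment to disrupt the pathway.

**Choice of perturbation.** Fluorescently marked CRISPR knockout will replace the fragment in all long recordings. The fragment impairs viability over this period. Dying neurons cannot respond to a supplement, which could falsely suggest AKAP9 dependence, whereas surviving weak expressers could respond and suggest a bypass. Either error would misdirect the project. Knockout introduced before plating takes effect in time for this assay.

**Cultures.** Each reaction will contain about one million freshly dissociated cells, membrane GFP, and BFP-marked Cas9 carrying an AKAP9 or non-targeting guide. Plasmids will be nucleofected at 0.5–1 µg each, up to 2 µg combined, with a medium change after two hours. Because one reaction takes roughly one rat, each preparation will pool enough animals to supply all arms and will count as one replicate. Each reaction will be split between supplement and vehicle, and an independent guide will provide confirmation.

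**Validation.** Existing evidence of depletion is sparse, so parallel dishes will be stained for AKAP9 and GM130 at 48 hours. Depletion at 24 hours will not be assumed. GM130/γ-tubulin proximity ligation will use time-matched controls because recruitment is transient.

**Outcome.** Images will be collected at 10–20 minute intervals between 24 and 64 hours, using 20–50 ms exposures. A blinded scorer will identify first sustained axons in BFP-positive cells. The initiation fraction equals initiating neurons divided by viable, initially axonless neurons. Deaths and pre-existing axons will be tabulated separately.

**Comparison.** Within each preparation, the supplement effect equals the fraction with supplement minus the fraction with vehicle. We will compare this effect between knockout and control. An effect lost in knockout will support dependence only if depletion is confirmed and survival is similar across arms.

**Scope.** Conclusions will cover initiation only. Any Golgi-specific claim will also require fragment assays at 24–36 hours, with viability checked in our cultures.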